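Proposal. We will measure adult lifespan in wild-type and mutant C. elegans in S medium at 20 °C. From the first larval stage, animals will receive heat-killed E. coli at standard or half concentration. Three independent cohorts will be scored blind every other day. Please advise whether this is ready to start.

Review. The design reduces a treated diet during growth without establishing that it remains sufficient. Unrecognised underfeeding then tends to be read as biology. Likewise, high doses of ethanol-dissolved auxin, used to destroy tagged worm proteins, thin the bacterial lawn for unknown reasons, so hunger can resemble protein loss.

Here, heating probably depletes nutrients that larvae require. If few mature, an apparent strain difference could reflect which animals escaped arrest.

Please revise first. On limited evidence, halving heat-killed food can arrest larvae as dauers, whereas live food permits about thirtyfold dilution. Rear both strains on a proven ration, then wash and split them as young adults. Retain larval restriction only if a week-long pilot with your food batch shows nearly all of each strain maturing.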